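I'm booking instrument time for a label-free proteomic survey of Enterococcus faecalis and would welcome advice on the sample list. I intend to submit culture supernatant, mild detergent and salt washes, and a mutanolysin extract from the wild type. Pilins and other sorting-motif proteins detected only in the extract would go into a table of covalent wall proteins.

Your protein lists will arise from whatever each treatment releases, and ordinary peptide identifications do not reveal what held a protein beforehand. In growing OG1RF cells with both sortases deleted, largely monomeric EbpC is absent from medium and mild washes on blots but emerges with mutanolysin. That known case makes a control necessary before you classify other proteins this way.

Give half your sample slots to a matched strain lacking every sortase. Prepare the same fractions from equal cell equivalents, add buffer-only samples, and run both strains in one batch. Use a known wash-extractable protein to verify the washes and cytoplasmic markers to spot lysis, which must be corrected before interpretation.

For each candidate, ask whether abundance moves into the mutant's supernatant or washes. It need not vanish from the extract. Direct proof of a bond would take further evidence, such as identifying a peptide still joined to peptidoglycan.

List proteins that move under "sortase-dependent anchoring," and put the remaining wash-resistant candidates under "tightly cell-associated and released by wall digestion."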